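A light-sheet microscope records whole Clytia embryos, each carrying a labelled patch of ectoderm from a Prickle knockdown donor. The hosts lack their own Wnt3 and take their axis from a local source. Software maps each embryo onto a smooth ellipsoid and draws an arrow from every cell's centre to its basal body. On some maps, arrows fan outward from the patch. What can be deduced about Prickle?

The ellipsoid erases graft height. Cells align with their neighbours, so any local orienting cue spreads far. A poorly integrated graft can supply one without knockdown, becoming an aboral pole. Arrows point orally, hence outward from it. A fan therefore cannot establish gene function.

It follows that integration must be scored first, in the raw volumes with arrows hidden. Set aside protrusions, rosettes and grafts ringed by elongated cells, then compare flush grafts with matched controls. Limited evidence suggests that core polarity knockdown reverses aboral neighbours, sparing oral and lateral ones, and that nearby Wnt3 masks this.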